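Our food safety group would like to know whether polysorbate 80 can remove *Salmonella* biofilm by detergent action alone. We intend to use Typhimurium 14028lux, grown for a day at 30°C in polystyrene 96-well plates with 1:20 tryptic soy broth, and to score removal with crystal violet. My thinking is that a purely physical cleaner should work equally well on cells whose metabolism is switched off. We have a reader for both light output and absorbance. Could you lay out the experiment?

Your logic depends on the cells really being switched off, and that takes much more inhibitor than you might expect. Plan on about 6% (w/v) sodium azide for 2 hours. At the 0.02–0.2% used in stored buffers, this biofilm remains active, and removal that depends on the bacteria could pass for detergency.

Begin with a dose-finding plate containing azide-free medium and 0.5–10% azide. Record light output, your indicator of metabolism, every quarter of an hour, and select the lowest concentration and earliest time giving complete suppression. It is an open question whether doses under about 6% block dispersal, so adopt one only after it also reversibly stops an agent known to need active cells. Concentrated azide is highly toxic. Collect it as hazardous waste, with no contact with acids or drains.

Next, prepare four sets of wells, each with surfactant and vehicle versions.

1. Leave one set in ordinary medium to show normal removal.
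2. Pretreat another with azide and maintain that concentration when the surfactant goes in. At 6%, the light stays low for at least another 4 hours, and the azide itself takes off no biomass.
3. Pretreat the third, then replace the azide with fresh medium. This reveals whether any block can be undone, without guaranteeing that the cells are back to normal.
4. Give the fourth equimolar sodium chloride, using 5.4% against 6% azide, and follow both light and biomass. Azide most likely works through respiration, but its 0.92 M salt load may matter too, and salt can change how surfactants behave.

Stain replicate plates at 2 and 4 hours, expressing each result against its own vehicle. Plate unstained wells for viable counts.

If removal continues undiminished in silenced wells, favor physical action. If azide reversibly prevents it and salt has no effect, conclude that active cells are probably required. If salt reproduces azide's effects, repeat with a low-salt form of arrest before naming a mechanism.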